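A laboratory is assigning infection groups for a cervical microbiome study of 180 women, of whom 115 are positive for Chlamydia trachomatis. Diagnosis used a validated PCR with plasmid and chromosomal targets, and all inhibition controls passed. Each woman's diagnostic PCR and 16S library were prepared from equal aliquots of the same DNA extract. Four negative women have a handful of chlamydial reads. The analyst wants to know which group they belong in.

Reads come either from DNA in the extract or from material introduced during library preparation and sequencing. When assays use different swabs, one can collect organisms that the other misses. At high prevalence, reads in negatives then warrant separate confirmation and reclassification.

Here, both assays sampled one extract. Any concentration sufficient to yield 16S reads should therefore have triggered the more sensitive, uninhibited PCR. It did not, so the reads most likely entered afterward. Treat them as background, keep the four women in the negative group, and proceed.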